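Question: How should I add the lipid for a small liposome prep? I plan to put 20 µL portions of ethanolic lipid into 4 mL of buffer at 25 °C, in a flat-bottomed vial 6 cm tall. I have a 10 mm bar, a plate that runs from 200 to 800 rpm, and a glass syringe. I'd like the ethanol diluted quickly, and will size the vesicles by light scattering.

Best answer: You're adding tiny portions to a small stirred pool, so there are two stages to think about: getting each portion into the moving liquid, and spreading it around. The speed dial gets all the attention, but an addition that arrives softly probably waits near the top, while one that has fallen can punch through to the circulation.

Your ethanol is lighter than the buffer, which gives it another reason to stay up. Dispense it at the surface and you may get slow dilution, then blame the lipid recipe for oversized vesicles.

Treat the distance of fall as a setting in its own right. For 10 µL drops entering 5 mL of well-stirred aqueous ethanol in a round-bottom flask, 3.5 cm makes mixing roughly five to eight times quicker. Twice the rpm makes it three to five times quicker. With sluggish stirring, the fall may buy nothing. Your vial and liquids differ, so this is only a reason to suspect an effect and test for it.

Clamp the syringe 0, 1.75 and 3.5 cm above the buffer, and try each at 200, 400 and 800 rpm. Film dyed ethanol dispersing at least four times per combination, and disregard differences within the scatter. Then make liposomes at the best few, and choose on size, polydispersity and lipid recovery.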